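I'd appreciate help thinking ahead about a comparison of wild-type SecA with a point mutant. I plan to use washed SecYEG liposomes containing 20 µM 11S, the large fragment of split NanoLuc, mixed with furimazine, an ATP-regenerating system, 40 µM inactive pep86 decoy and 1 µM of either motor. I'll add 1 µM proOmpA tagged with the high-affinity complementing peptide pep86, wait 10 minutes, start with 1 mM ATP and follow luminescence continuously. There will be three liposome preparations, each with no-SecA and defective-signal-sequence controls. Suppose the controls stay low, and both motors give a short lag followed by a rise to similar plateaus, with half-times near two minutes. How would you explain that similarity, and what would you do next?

The obvious reading is that the mutant transports proOmpA about as well as wild type. Low controls show that the signal requires SecA and a functional signal sequence, and the lag fits the steps needed to bring the tag inside.

A slow reporter could undo this by making different motors look alike. However, 11S is at 20 µM in the lumen, far above its roughly nanomolar affinity for pep86. Even a conservative association constant of roughly 10⁵ M⁻¹ s⁻¹ gives a binding half-time under a second. Assembly would have to be hundreds of times slower to account for two minutes, and the decoy stays outside, where it suppresses background.

Next, fit the lag, rate and amplitude for each preparation and report paired mutant-to-wild-type ratios with confidence intervals. If you want to probe for subtler effects, titrate ATP and SecA and try longer substrates. The curves are reporting transport, and the straightforward reading holds: the mutation has little effect on it under these conditions.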